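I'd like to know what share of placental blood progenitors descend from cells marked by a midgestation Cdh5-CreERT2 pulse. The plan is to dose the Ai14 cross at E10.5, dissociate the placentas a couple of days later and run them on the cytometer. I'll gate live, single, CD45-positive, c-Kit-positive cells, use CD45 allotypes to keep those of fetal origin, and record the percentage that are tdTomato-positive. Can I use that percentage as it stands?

Placenta plus this driver makes me stop for a moment, because the reporter also turns on in invasive trophoblast, sinusoidal giant cells and the first syncytial layer. That matters when someone treats red linings in the labyrinth as fetal vessels. It would also matter if I gated on tdTomato first and called everything in the gate endothelium or blood.

But my cells are identified by CD45 and c-Kit before I ever look at the reporter. Trophoblast falls outside that blood-cell gate, so it enters neither my numerator nor my denominator. This holds whether the labyrinth trophoblast expresses native Cdh5 or only activates the transgene. Staining sections for MCT1 and Endomucin would do nothing to improve this particular number.

What I need is ordinary flow practice: compensation controls, careful doublet exclusion and a pulsed Cre-negative littermate to place the tdTomato boundary. For each placenta, I'll divide the red cells in the progenitor gate by all cells in that gate, multiply by 100 and report the result as planned.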